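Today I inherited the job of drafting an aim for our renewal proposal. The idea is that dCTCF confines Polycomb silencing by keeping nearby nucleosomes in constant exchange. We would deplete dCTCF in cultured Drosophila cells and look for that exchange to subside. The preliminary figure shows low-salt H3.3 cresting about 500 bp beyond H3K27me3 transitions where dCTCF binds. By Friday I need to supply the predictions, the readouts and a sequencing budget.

The crest lies at dCTCF-bound transitions, which is exactly where H3.3 is a poor guide to exchange. Direct labeling of fresh histones indicates less replacement there than next door. Our aim may thus promise to abolish rapid exchange that was never present. Slowly replaced nucleosomes that favor H3.3 could explain our figure, although that idea is untested.

I will retitle the figure as variant enrichment and have the aim ask whether dCTCF alters replacement in either direction. Losing H3.3 after depletion would not answer that, so the budget must cover metabolic histone labeling and nucleosome mapping alongside H3.3, in both control and depleted cells.

The baseline comes first. I will orient the transitions consistently, select those with dCTCF within 1 kb, and compare labeling under the crest with its flanks, allowing for missing nucleosomes. GAGA factor sites, where both signals increase, will verify the assay, and dCTCF sites elsewhere will provide a contrast.

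I will predict a baseline dip without promising its size. The evidence comes from averages in one fly line and does not tell us what confines silencing.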